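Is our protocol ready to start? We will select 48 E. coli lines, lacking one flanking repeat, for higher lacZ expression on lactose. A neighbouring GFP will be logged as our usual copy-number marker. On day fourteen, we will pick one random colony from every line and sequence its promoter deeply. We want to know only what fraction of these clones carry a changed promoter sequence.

Your marker reports amplification only if a further condition holds, namely that the copied segment includes it. Indicators with conditions attached miss real events. Even with the repeat gone, duplications can arise and end between lacZ and GFP, so some clones with ordinary fluorescence may well be amplified. Anyone calling them promoter mutants from colour would overcount, and would need to measure lacZ dosage to establish single copy.

For that to bias your fraction, though, fluorescence would have to decide which clones you examine or how you score them. It does neither. You pick at random from every line and read the sequence itself. An amplified clone with only ancestral promoters counts as unchanged, and one with an altered promoter counts as changed, whatever GFP shows. Run the protocol as written.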